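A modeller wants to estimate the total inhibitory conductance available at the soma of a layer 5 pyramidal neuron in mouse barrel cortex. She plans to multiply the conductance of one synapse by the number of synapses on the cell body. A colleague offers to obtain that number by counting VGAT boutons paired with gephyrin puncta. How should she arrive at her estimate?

**1. How would the offered count affect her estimate?**
It would lower it. About a fifth to a third of these somatic synapses, including parvalbumin ones, lack detectable gephyrin, and the multiplication carries that loss into the conductance.

**2. Can she apply a standard correction?**
No. Findings vary between laboratories, so she should measure the gephyrin-negative share in her colleague's tissue.

**3. Which number belongs in the model?**
She should use synapses identified by presynaptic markers with adjacent GABA-A receptors, or by ultrastructure with GABA labelling. Gephyrin is scored separately, and the full count goes into the model.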